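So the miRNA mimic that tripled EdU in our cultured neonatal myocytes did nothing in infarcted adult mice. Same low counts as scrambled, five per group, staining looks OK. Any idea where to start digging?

Start with delivery, since mimics that transfect cultured cells easily often barely reach adult myocytes. Dose a few mice, isolate myocytes about 48 hours later, and check whether two or three targets repressed in culture also fall. In situ hybridization helps locate the mimic, whereas whole heart qPCR also picks up interstitial material.

If targets don't move, try intramyocardial injection with a lipid carrier, or AAV9. If they do, check how long repression lasts and cover that window with daily EdU or a minipump. If you labeled only in the first week, also pilot days 12 to 15 with the mimic still active. Myocyte DNA synthesis can peak that late after permanent ligation, though your model may differ. Count enough to get dozens of positives per heart, because a handful can hide a tripling.

If all that checks out, adult myocytes may simply be resistant. Dosing neonatal mice would show whether the mimic works in a more permissive heart.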